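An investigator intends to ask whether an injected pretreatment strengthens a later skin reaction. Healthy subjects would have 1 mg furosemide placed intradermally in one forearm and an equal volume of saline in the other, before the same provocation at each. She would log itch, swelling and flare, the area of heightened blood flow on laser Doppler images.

**1. Would an absence of itch and swelling show that the pretreatment is inert?**

No. In healthy human forearms, this dose causes neither, yet enlarges saline's flare about twofold, which can mimic a strengthened reaction.

**2. Can she simply correct by that factor?**

No. Outcomes differ from lab to lab, so she needs her own measurement.

**3. What should she do?**

She should image drug and saline without provocation, comparing within subjects. If responses match, she keeps her design. Otherwise, she should first try testing both solutions with and without provocation.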